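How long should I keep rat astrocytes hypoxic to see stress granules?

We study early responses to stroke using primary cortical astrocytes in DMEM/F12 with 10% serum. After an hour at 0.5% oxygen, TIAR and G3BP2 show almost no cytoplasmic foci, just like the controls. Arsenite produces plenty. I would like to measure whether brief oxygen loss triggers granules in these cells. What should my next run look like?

The usual first move is to extend the exposure or deoxygenate the medium, but neither removes a possible inhibitor. DMEM/F12 has about 0.5 mM sodium pyruvate, and pyruvate can stop hypoxia from inducing granules. Your arsenite result validates the antibodies without showing that this medium allows a hypoxic response.

The evidence is thin and comes from glioblastoma cells, so build a test for astrocytes into your next run.

1. Grow the cells as usual, then assign coverslips to three media: your DMEM/F12, pyruvate-free high-glucose DMEM with glutamine, and that same DMEM with 1 mM pyruvate restored. Keep 10% serum throughout.
2. Rinse and apply these media about an hour before hypoxia, along with any drug or vehicle. Prepare a matching normoxic set.
3. Take off half the liquid just before loading the chamber, leaving less dissolved oxygen to deplete.
4. Gas for ten minutes to reach less than 1% oxygen. Nitrogen will do, although including 5% CO2 steadies the pH. For primary cells, begin with one hour in total and gas again at 30 minutes.
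5. Have fixative ready when you open the chamber, because 15–30 minutes of reoxygenation can erase the granules. If recovery interests you, fix extra coverslips over the next two hours.
6. Score cytoplasmic foci containing both TIAR and G3BP2. Cover about ten fields and at least 100 cells per condition, in triplicate, and report the percentage of positive cells and granules per positive cell.

If hypoxic granules appear without pyruvate and are lost with the add-back, pyruvate is responsible, and you can titrate it to find the inhibitory concentration. If all three media give nothing, try a longer exposure, settling on the shortest that works while normoxic cells stay negative. For any claim about astrocytes in their normal medium, retain the DMEM/F12 condition and state its pyruvate content.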